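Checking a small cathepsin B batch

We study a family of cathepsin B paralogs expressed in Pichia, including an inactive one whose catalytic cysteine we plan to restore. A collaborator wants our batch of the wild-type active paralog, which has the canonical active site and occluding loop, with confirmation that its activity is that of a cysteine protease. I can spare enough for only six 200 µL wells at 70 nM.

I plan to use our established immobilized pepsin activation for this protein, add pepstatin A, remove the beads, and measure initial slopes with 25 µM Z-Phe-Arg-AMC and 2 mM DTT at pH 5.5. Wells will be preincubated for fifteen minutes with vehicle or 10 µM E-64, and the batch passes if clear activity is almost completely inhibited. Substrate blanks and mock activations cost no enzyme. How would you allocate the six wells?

At 70 nM enzyme and 25 µM substrate, each enzyme molecule has only about 360 substrate molecules to cleave. Z-Phe-Arg-AMC is a good cathepsin B substrate, and for a canonical enzyme I would expect a catalytic efficiency of roughly 100,000 per molar per second or more. That would consume the first tenth of your substrate within about fifteen seconds and most of it within a few minutes, possibly much sooner.

The risk is that your vehicle wells are nearly finished before the reader starts. They would be bright but flat, while a trace of surviving activity in the E-64 wells could give a steady rise. Judged on slopes, an excellent batch could fail, and a straight split of three vehicle and three inhibitor wells would leave nothing for a repeat.

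The rest looks sound. Pepsin is removed and inhibited, pepstatin does not appreciably inhibit cathepsin B, and the mock activation covers signal from the reagents. E-64 is in roughly 140-fold excess even at 70 nM, fifteen minutes is ample, and it tolerates 2 mM DTT. The occluding loop does not prevent cleavage of this small substrate.

I am fairly sure you have more enzyme than you need, though your paralog's speed and active fraction are uncertain. One well's worth is 14 pmol, enough for a hundred wells at 0.7 nM.

I would therefore activate one well's worth and use a small part for single vehicle wells at about 0.07, 0.7 and 7 nM, reading immediately after adding substrate. Include 0.01% Brij-35 in the dilution and assay buffer to limit losses to plastic. Choose the lowest concentration that gives a clear, linear slope with less than about a tenth of the substrate consumed, then run three vehicle and three E-64 wells at that concentration alongside your blanks and mock activations. Even at 7 nM, the whole exercise fits within that first portion, leaving the other five in reserve.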